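To study leaves that cannot repair their photosynthetic machinery, plant physiologists stop chloroplast protein synthesis with streptomycin. The treatment also delays removal of zeaxanthin, a protective pigment, although the enzyme responsible is built outside the chloroplast. Possibly that enzyme responds to the stalled repair. Pigment recovery therefore has to be measured separately.

The general point is that knowing a drug's target does not tell you everything that changes when you add it.

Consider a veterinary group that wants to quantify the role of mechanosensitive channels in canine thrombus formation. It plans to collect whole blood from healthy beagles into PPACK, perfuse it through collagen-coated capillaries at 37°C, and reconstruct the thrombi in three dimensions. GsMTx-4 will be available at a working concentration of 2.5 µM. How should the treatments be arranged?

Here too a pathway is to be known only through its inhibitor, so any bystander process that shapes the result will be counted with it. GsMTx-4 corresponds to streptomycin, and signalling through the ATP-gated channel P2X1 to pigment removal, though they share only the pattern. In humans, 2.5 µM GsMTx-4 diminishes platelet P2X1 calcium responses by about 40%, and P2X1 aids thrombus growth in whole blood. If dogs are similar, a vehicle comparison could make mechanosensing look too important.

Begin by testing that suspicion. Stimulate Fura-2-loaded washed canine platelets with 10 µM α,β-methylene ATP, with external calcium and 0.32 U/mL apyrase. See whether GsMTx-4 reduces the response, and verify that 1 µM NF449 eliminates it. Unlike the pigment, P2X1 cannot merely be monitored, since its effect is mixed into the volume. Run vehicle, each drug alone and both together, and measure the combination against NF449 alone.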